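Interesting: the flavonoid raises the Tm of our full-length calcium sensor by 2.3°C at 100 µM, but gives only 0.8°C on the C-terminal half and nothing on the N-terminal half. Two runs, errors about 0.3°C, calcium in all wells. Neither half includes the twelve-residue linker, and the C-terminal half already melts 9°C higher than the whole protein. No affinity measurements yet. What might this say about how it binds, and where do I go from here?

The flavonoid may bind mainly to the C-terminal lobe, with the linker or the other lobe completing the site, but nonspecific, detergent-like binding can give the same pattern. Shifts also aren't directly comparable between constructs: the C-terminal half melts 9°C higher, where binding may be weaker, and its unfolding enthalpy will differ. It could therefore contain the whole site. The 0.8°C is also marginal with two runs, and no shift doesn't exclude N-terminal binding.

First, titrate all three constructs from about 3 to 300 µM, solubility permitting, in triplicate with matched DMSO and calcium. Nonspecific binding can be dose dependent too, so include 100 µM CHAPS on each. Detergents raise some proteins' Tm and lower others', so check direction and size on yours. If CHAPS mimics 100 µM flavonoid, the melts can't establish a site. Flavonoids can aggregate and interfere with fluorescence, so include compound-only wells and check that the shift survives spinning the diluted compound.

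Then measure affinities for the full-length protein and C-terminal half at 25°C. For ITC, start around 30 µM protein and 400 µM compound. If binding is weak or solubility limiting, HSQC NMR with nitrogen-15 labelled protein is better and also maps the site. Assign a site only if binding saturates with plausible stoichiometry.

Similar affinities would then mean the C-terminal lobe is sufficient. If the full-length protein binds more tightly, add the linker to the C-terminal half: restored affinity implicates the linker, while no rescue suggests both lobes contribute. It's also worth running wells with excess EGTA, with and without compound, since losing the shift would suggest a pocket or hydrophobic surface opened by calcium.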